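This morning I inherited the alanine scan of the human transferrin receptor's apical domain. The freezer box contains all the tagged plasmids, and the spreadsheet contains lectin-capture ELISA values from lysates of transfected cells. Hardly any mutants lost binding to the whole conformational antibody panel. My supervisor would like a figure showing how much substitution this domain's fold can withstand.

Before I color the domain as tolerant, I need to ask what the antibodies saw. They saw only receptor that had been through detergent and lectin capture. With membrane-associated receptor, the same cutoff might flag several times as many mutants. The evidence for such gaps is slim and their cause is uncertain, so I have to find out for this domain.

My main job is therefore to transfect again, including all the apparently healthy mutants, and analyze fixed, permeabilized cells by flow cytometry. I will confirm that both assays are in their linear range, subtract mock, and express binding relative to mock-subtracted wild type. After removing constructs below about 40% expression, I will flag those under 50% for the entire conformational panel.

The figure will get three colors, for binding kept in both assays, lost in both, or dependent on format. I will replicate the conflicts and check their surface delivery, since cytometry can mislead too. Any earlier version must be captioned as antibody binding after solubilization and lectin capture.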